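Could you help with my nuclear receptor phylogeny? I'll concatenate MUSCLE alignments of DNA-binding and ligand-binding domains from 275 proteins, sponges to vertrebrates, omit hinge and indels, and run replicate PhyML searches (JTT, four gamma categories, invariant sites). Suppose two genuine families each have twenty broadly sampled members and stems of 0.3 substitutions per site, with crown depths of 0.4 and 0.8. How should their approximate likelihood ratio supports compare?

Both families should receive high, probably near-maximal, support, with little or no difference between them.

The approximate likelihood ratio test compares the best arrangement around a branch with its nearest alternatives, so the main factor is how much change occurred along that stem. If your trimmed alignment has roughly 250 to 300 positions, a stem of 0.3 represents roughly 75 to 90 substitutions, which is ample evidence for either family.

The deeper crown does overwrite more of that evidence. However, twenty broadly sampled members constrain the ancestral sequence well, especially at slow and moderately evolving sites. The family with a depth of 0.8 will probably have a smaller raw likelihood ratio statistic, but the reported support levels off near 1. I would expect SH-like values of roughly 0.95 or more for both.

Could chance similarities at fast sites draw the deeper family towards an unrelated long branch? That is mainly a danger when long, sparsely sampled branches are separated by a very short internal one. Here the stems are substantial, the sampling breaks up the crowns, and the gamma model discounts matches at fast sites. Long-branch attraction might affect short branches ordering the families, but it is unlikely to disturb either of these stems, and the twofold difference in crown depth should barely show in their supports.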